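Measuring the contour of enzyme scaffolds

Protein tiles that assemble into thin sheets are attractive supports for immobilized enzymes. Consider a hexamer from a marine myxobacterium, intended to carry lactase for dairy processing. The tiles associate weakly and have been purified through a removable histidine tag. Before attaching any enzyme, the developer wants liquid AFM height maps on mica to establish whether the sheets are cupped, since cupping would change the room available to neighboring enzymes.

Image the tiles with their tag and linker still in place. Positively charged tags bind negative mica and are thought to act as flexible moorings beneath a sheet that remains able to bend. Cleavage may abolish binding, and restoring it with magnesium and extra protein can produce a deceptively flat scaffold.

Apply 50–100 ng at pH 6.5, where histidines are partly protonated, and omit divalent cations. Allow up to an hour for separate islands to develop. An empty surface calls for a pH half a unit lower or slightly more protein. Avoid glutaraldehyde, which can disrupt the sheets.

Next, measure height above the surrounding mica. An excess of roughly a nanometer over the tile's thickness is consistent with tethering. Profile each island separately, taking its slope as arctan(rim rise / horizontal distance). Relief much smaller than one tile thickness is unlikely to be a second layer.

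Support for this approach comes from a single protein family, and some tiles stay flat when tethered. Verify any cupping with another linker before designing around it.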